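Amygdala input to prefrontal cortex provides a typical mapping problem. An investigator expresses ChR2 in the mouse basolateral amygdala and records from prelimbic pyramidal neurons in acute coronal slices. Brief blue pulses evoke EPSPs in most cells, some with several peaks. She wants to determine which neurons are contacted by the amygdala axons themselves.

The standard test combines tetrodotoxin (TTX) with 4-aminopyridine (4-AP), which adds an unnecessary convulsant when copied into living animals. There, direct EPSPs driven by about 20 mW of light survive 1 mM topical TTX alone. These recordings, however, are from slices, where TTX ordinarily abolishes even direct release, so the standard test is appropriate. Record a baseline, perfuse 1 µM TTX until the response disappears, and then add about 100 µM 4-AP. Score cells whose EPSPs return as monosynaptically connected.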